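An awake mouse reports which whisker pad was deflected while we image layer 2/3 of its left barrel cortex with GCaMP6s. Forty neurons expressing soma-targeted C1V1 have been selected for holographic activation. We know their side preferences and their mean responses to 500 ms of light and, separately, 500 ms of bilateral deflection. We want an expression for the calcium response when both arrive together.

Let P be the light response and S the sensory response. If the inputs did not interact, the combined response would be C = P + S.

Deflection, however, delivers both excitation and inhibition. A nearly silent cell has little firing to lose, so inhibition barely registers in S. Once light makes that cell fire, the loss becomes visible. We therefore need another term, giving C = P + S − D.

It is tempting to share one D among all cells, but net suppression depends on sensory drive. In neurons well driven by the contralateral whiskers, here the right pad, D is about zero. In untuned and left-preferring neurons, it is roughly 0.1 ΔF/F.

Thus, with P = 0.45, a driven group with S = 0.15 should reach the full 0.60, while a silent group should fall to 0.35.

These values of D are empirical and thinly supported, and may change with P. Check them by interleaving all three conditions with blanks and calculating P + S − C for each class. A zero does not prove that inhibition is absent.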